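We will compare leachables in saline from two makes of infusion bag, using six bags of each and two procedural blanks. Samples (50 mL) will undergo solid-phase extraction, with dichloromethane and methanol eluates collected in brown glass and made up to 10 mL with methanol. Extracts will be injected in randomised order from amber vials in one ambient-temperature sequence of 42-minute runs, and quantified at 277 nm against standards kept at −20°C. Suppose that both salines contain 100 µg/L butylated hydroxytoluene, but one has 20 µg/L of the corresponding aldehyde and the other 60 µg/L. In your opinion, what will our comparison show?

My first thought is whether butylated hydroxytoluene (BHT) could oxidise to its aldehyde while the extracts wait, since the frozen standards would not share that history. Fourteen runs of 42 minutes take about ten hours, somewhat longer with standards. To create a 40 µg/L gap, nearly 40% of the BHT would have to convert in one make alone. BHT in a mostly methanolic solution, capped in amber glass without added base or oxidant, should change by a few percent at most in that time, as a rough estimate. Both makes also start with equal BHT and are injected in random order, so slight conversion would raise both aldehyde readings similarly, trimming the ratio but preserving the difference.

I also wonder whether the lower level is measurable. Fivefold concentration gives 0.5 mg/L BHT and 0.1 or 0.3 mg/L aldehyde. The conjugated aldehyde absorbs strongly near 277 nm, so that should be adequate, and there is no evaporation to dryness to lose BHT.

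I expect your comparison to show what is really there: similar BHT in both makes, near 100 µg/L, and about three times as much aldehyde in one, near 60 versus 20 µg/L, with absolute values perhaps slightly low from incomplete recovery.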